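An injured cell can stop showing the very signal that scientists use to find it. Hearing researchers meet this in cultured mouse inner ear, where high doses of cisplatin almost abolish a standard hair cell stain, probably by halting protein production. The cells seem to have vanished, though their bundles and nuclei remain. Any census taken through a vulnerable marker risks confusing altered with absent.

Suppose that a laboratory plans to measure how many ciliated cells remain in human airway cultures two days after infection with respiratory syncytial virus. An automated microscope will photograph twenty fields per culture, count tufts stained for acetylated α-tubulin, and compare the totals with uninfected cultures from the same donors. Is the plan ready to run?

This census also relies on a marker exposed to the harm being measured. With virus in place of drug and tufts in place of the hair cell stain, cells that had merely lost their tufts would be reported as gone.

There is a close precedent. Twelve hours after rhinovirus C infection, ciliated cells can lack apical tubulin yet retain FOXJ1, a nuclear protein marking their lineage. Laboratories' results are mixed, and another virus at a later time needs its own check. The team should first stain both markers and nuclei in infected and uninfected cultures, confirming that infected cells with tufts keep FOXJ1. If it proves stable, they should count ciliated cells by FOXJ1 and report separately how many still carry tufts.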